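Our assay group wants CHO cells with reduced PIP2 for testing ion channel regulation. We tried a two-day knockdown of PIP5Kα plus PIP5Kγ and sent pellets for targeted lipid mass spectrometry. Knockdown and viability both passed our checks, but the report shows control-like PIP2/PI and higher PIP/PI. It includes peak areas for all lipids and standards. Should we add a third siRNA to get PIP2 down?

You may have lowered PIP2 already. Silencing both kinases can decrease PI without harming viability, and if PI and PIP2 each dropped by 30%, their ratio would be unchanged. Constant PIP would meanwhile read about 43% high. Evidence for the PI decrease is limited and may not extend to hamster cells, so test it before adding anything.

1. Divide the PI peak by its own standard and nothing else. Compare treated and control cultures seeded alike in the same run, using counts or protein to distinguish smaller pellets from less PI in each cell. This is the decisive check, since standards correct recovery but cannot correct a changing denominator.

2. Examine the confidence interval. If it rules out a PI shift big enough to affect your decision, continue using the precise PI ratios. If not, express each lipid against its standard and an independent input measure.

3. Check the noise in that replacement. Take the coefficient of variation (CV) from controls and choose the fractional reduction d that you need to see. About 16 × (CV/d)² replicates per group give 80% power, so a CV of 0.30 and a target of 0.20 require 36. Neither protein nor another phospholipid is sure to help. Record the outcome as undetermined if you cannot resolve it.

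4. Move to acute pan-PIP5K inhibition if the knockdown remains unreadable. Run a concentration series for roughly 30 minutes in your own cells, because effective doses can be micromolar and at least a thousandfold above those for isolated enzyme. Choose a soluble dose that lowers PIP2 while PI holds steady. Verify it with a second compound, bearing in mind that similar compounds can have the same unintended targets.

5. Consider a third siRNA only after showing that PIP2 per cell really was maintained. Blot the remaining PIP5K isoforms then to look for a compensating increase.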